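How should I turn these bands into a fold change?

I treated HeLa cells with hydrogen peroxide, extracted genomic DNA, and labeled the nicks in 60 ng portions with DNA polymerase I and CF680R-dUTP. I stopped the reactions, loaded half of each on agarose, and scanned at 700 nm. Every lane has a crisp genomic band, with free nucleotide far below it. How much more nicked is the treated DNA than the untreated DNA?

Best answer: Most people would simply divide the band intensities, but CF680R-dUTP stocks carry fluorescent impurities that migrate with genomic DNA. Even a crisp band can overstate incorporation, pulling your ratio toward one.

Pass the remaining halves through P30 gel-filtration spin columns, which retain small molecules, and run the flow-through on a new gel. Purify no-DNA and no-polymerase controls containing the full dye amount too. Both should be nearly blank; otherwise, purify again. Subtract the no-polymerase intensity, divide by the DNA loaded as measured after cleanup, and then take your ratio.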